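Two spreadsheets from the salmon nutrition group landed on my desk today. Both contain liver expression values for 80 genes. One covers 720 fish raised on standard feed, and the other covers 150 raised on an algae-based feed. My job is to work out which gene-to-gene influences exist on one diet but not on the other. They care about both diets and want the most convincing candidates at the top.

Most people would start by fitting a graph for each diet and listing the mismatches. But 720 fish expose faint shared links that 150 cannot, so that list would mislead me. My next instinct is to cut everything to 150. That would also hide real standard-feed links, and the loss usually outweighs the bias removed. I need to let the direction of each question decide the resampling.

First I'll bootstrap the algae group, drawing 150 fish with replacement many times and fitting a network each time. The share of fits containing an edge is A.

For links unique to standard feed, I'll bootstrap that group at its full 720, call the share B, and sort by B − A. This keeps all my power where the edge has to be detected.

For links unique to algae feed, I'll repeatedly take 150 standard-feed fish without replacement, call that share C, and sort by A − C. Matching tends to shrink what I subtract while leaving A untouched, so I expect an equal or better AUROC. If the group mainly wants a precise shortlist, I'll try A − B as well, since matching doesn't reliably improve precision.

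Before reporting, I'll simulate network pairs with 720 and 150 observations, using believable densities, effect sizes and distributions. I'll calculate AUROC and precision-recall area in both directions, with and without arrow orientation, and take cutoffs that maximize F1. Those runs will also decide between the PC and FGES algorithms. PC is a reasonable first candidate with 80 genes.

That check matters because support for this recipe comes mostly from sparse, linear Gaussian networks, and it is untested for hidden confounders or links that merely change strength. I'll describe the scores as heuristic and warn that weak shared links can still reach the standard-feed list. If more fish can be sampled, I'll ask for algae-fed ones.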